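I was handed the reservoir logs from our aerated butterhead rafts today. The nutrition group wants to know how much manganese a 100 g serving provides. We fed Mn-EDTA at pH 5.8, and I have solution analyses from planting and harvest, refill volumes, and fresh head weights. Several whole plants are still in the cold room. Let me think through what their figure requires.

Anywhere from none to over half of the manganese leaving a solution never turns up in the plants, even with chelate, pH 5.8 and other nutrients balancing. I can't assume the roots have it, either. So I'll dry, weigh and analyze young leaves, mature leaves and roots separately. Uptake is dry mass times measured concentration, summed across tissues. For the serving, I'll scale the leaf total to 100 g fresh weight. Until then, my logs give only an upper bound, and no fixed discount would make them reliable.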